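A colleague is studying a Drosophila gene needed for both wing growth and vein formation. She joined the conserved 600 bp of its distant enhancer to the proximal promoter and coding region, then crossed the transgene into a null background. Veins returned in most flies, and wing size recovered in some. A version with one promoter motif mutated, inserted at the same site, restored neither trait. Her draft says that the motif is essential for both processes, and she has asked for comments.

A rescue experiment reports what a motif does within the particular construct that carries it. An enhancer cut close to its core may be barely sufficient, so that losing a merely helpful motif abolishes a process. The patchy recovery of wing size makes this a real possibility here.

Before keeping her conclusion, she should rebuild the intact and mutated transgenes with several kilobases of native sequence around the enhancer. With all four constructs at the same insertion site, she should score the fraction of flies rescued for growth and for veins separately, alongside wild type. Further mutations belong on the fragment closest to wild type for both traits.

If the longer mutated construct restores growth, the motif is dispensable for growth in that context. If both traits still fail, her reading gains support, although absolute necessity requires editing the native motif.

The same concern is why Lotus NIN is best dissected with about 5 kb of enhancer region instead of 1 kb. That guidance rests on one plant locus, so her own comparison must set the length for flies.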